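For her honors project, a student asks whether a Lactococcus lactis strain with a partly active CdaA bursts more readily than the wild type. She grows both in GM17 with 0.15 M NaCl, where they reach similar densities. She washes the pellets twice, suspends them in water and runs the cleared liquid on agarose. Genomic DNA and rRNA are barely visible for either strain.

**1. Has she shown that the strains are equally sturdy?**

She has shown it only for cells grown under protective conditions. Both GM17 and added NaCl can conceal the fragility caused by low c-di-AMP. Washing does not undo this, probably because turgor was established during growth.

**2. What should she change?**

She should change the culture she harvests. GM17 starters should go 1:100 into GY, which contains 13.3 g each of glucose and yeast extract and 10 mL of 0.1 M K2HPO4 per liter, with no NaCl. She should collect both strains at OD600 0.5 and repeat her water treatment. Salt belongs in separate mutant cultures, at 0.05, 0.1, 0.15 and 0.2 M, to test for rescue.

**3. How should she read the new gel?**

Bands that are stronger in the mutant and fade after salted growth support an osmotic defect, though they give no fold difference. The expectation rests on limited qualitative evidence. If all lanes stay empty, she should examine the washes for early lysis and try another broth.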